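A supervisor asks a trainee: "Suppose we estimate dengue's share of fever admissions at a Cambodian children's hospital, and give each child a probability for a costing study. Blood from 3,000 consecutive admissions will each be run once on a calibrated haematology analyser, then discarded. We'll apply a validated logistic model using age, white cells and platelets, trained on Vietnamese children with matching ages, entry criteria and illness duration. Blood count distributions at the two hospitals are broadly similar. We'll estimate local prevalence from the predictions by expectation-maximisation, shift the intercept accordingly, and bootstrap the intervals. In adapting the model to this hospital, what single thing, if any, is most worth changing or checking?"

I can set aside several common transfer problems. Age, entry criteria and illness duration match, which matters because white cells and platelets change quickly during dengue. A calibrated analyser has little error relative to differences between children, so single runs are adequate. Consecutive enrolment limits selection, and 3,000 admissions should keep sampling error small.

That leaves the adaptation itself. Expectation-maximisation followed by an intercept shift works if only prevalence changes, meaning that children with dengue look alike at both hospitals and children without dengue do too. The first seems reasonable given the matching. The second is much less secure, because the non-dengue group is a mixture of whatever else causes fever locally. Typhoid, rickettsial infections, malaria and other viruses can lower platelets or white cells, and I have no information that their shares are equal at these hospitals. The algorithm would interpret an excess of such children as more dengue, then raise every child's probability through the intercept.

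Do the similar blood count distributions rule that out? A hospital with 25% dengue and 5% dengue-like illness could look almost identical to one with 15% of each. I would obtain about the same estimate at both, despite a large difference in the truth. Bootstrapping would repeat the same assumption and give narrow intervals around the wrong answer. Nothing collected provides a local diagnosis, and discarding the blood removes the chance to get one.

Testing a random 400 children would estimate a prevalence near 20% to within about four percentage points, independently of the model, and permit a useful calibration check.

The risk of mistaking other fevers for dengue is serious enough that I would change the plan: retain plasma from a random subset spanning the whole enrolment period, test it by RT-PCR and NS1, with IgM for later presentations, and use those diagnoses to anchor prevalence and recalibrate the probabilities.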